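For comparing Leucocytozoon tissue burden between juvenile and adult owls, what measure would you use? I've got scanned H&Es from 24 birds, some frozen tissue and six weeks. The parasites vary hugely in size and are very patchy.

I'd use the percentage of tissue area occupied by parasites, calculated separately for each organ. It estimates volume fraction and copes with the size variation, whereas counts treat tiny and huge stages alike and overrepresent large ones, which appear in more sections.

In QuPath, detect the tissue automatically and outline parasites across the whole section, blind to age. Decide beforehand whether to include capsules and enlarged host cells, and score degenerate stages separately. Keep counts and sizes as secondary measures. For those, list large walled bodies with no enlarged host nucleus as stage undetermined, since a vessel packed with small meronts can mimic one megalomeront. Their parasite area counts either way. Because of the patchiness, add three levels a few hundred micrometres apart if you have the blocks, or better still, further blocks. Try four birds first to see how much levels disagree.

Divide total parasite area by total tissue area to get one value per organ per bird. Choose your main organ in advance, plot all 24 birds, and compare ages with a permutation or Mann-Whitney test, also reporting the proportion positive. Only a fairly large difference will be detectable, and season or cause of death could mimic one.

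Allow a week for the pilot, three for scoring and two for analysis. If time remains, run qPCR against a single-copy host gene on several pooled frozen pieces per organ. It is more sensitive when most sections are negative, but it also measures gametocytes in blood, so treat it as supporting evidence.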